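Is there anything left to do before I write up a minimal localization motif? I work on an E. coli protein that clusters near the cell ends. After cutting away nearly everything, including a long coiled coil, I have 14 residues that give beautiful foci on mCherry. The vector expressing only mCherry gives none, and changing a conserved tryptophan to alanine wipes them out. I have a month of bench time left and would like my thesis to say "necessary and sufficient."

Most people would add another negative control, perhaps replacing the motif with glycines. That would only support necessity again. If your foci need both the motif and some stickiness from the tag, every such control will look perfect.

That is possible here because you removed a likely dimerization domain, and mCherry seems to self-associate a little in bacteria despite being sold as a monomer. A weak binder can go from essentially diffuse to strongly localized when paired. Spend your month comparing tags that differ in their tendency to dimerize.

Start with superfolder GFP carrying lysine or arginine at residue 206. This is your monomer. Read the actual plasmid sequence, since ordinary superfolder has valine there. Alongside it, make two dimer-promoting versions, one with alanine at 206 and the other with asparagine 149 changed to tyrosine. Attach your motif to the same end of each through the same linker. You want both because agreement makes a mutation-specific artifact less likely.

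Run each tag without the motif, and check that your full-length protein still clusters with the monomeric tag. Blot for intact fusions and match their levels, as overexpression encourages weak interactions. Then report cells with foci over total fluorescent cells, using three cultures and around 100 cells from each.

If the monomeric fusion makes foci, you can say "sufficient," though the motif might pair on its own. If only the dimerizing fusions do, and the bare tags are diffuse, say "sufficient when dimerized" and see whether a leucine zipper rescues the monomeric fusion. If only mCherry works, say that localization is tag-dependent and the cause is unknown. If time runs out, leave the dimerization requirement explicitly open.

Nobody knows how often mCherry does this, and the evidence is sparse and partly inferential. Also avoid treating rescue as proof of a native dimer, or foci as proof of function, which needs its own assay.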